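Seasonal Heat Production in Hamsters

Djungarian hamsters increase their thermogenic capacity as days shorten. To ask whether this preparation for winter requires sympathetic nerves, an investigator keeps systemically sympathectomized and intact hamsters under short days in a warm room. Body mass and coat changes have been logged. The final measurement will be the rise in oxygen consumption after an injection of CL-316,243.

Oxygen consumption rises when stimulated fat demands more oxygen and the heart and lungs deliver it. Customary pentobarbital anesthesia depresses delivery, and sympathectomized animals probably compensate poorly. Normal fat can therefore appear defective, even with equal dosing. Support for this comes from limited mouse work, so pilot the following mouse settings in hamsters, especially the temperature.

Measure animals awake and singly caged at 33 °C, or lower if heat stress appears. Allow 90 minutes of acclimation, inject saline to reveal the handling response, and wait a fixed settling interval. Give CL at 1 mg/kg subcutaneously. Subtract the settled baseline from the mean over roughly 40–180 minutes, excluding injection spikes. Compare groups within each sex, adjusting for body mass and checking activity.

Verify any deficit in collagenase-digested brown fat, recording basal respiration and then adding CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM). Also measure depot mass, UCP1, and respiratory chain proteins. If these are all normal, the weak response does not show that seasonal recruitment failed.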